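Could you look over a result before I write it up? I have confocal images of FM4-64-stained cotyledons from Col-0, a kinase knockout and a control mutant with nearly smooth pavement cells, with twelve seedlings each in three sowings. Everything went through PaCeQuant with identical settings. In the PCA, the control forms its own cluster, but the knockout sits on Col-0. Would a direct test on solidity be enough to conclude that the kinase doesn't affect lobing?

That test would inherit any bias in which cells were measured. PaCeQuant can miss large, deeply lobed cells, so a knockout with extra lobing could lose the very cells that distinguish it. Your smooth control shows only that you can detect reduced lobing.

Start by laying the outlines over your images and counting missed or split cells in each genotype, noting their shapes. Next, have someone code the filenames. Draw a diagonal on each field and outline every whole, in-focus cell it touches in ImageJ, aiming for 60 to 100 cells per genotype per sowing. This sample matters most, because the software has no say in it.

Measure area, circularity and solidity, and see whether the traced cells PaCeQuant missed are more lobed than those it found. Estimate knockout minus Col-0 by each method, with seedlings as replicates. If detection depends on shape or the answers differ, report the traced values.

Evidence for this bias is limited, and your knockout may really be normal. Say so only if the traced confidence interval rules out a difference you would care about.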